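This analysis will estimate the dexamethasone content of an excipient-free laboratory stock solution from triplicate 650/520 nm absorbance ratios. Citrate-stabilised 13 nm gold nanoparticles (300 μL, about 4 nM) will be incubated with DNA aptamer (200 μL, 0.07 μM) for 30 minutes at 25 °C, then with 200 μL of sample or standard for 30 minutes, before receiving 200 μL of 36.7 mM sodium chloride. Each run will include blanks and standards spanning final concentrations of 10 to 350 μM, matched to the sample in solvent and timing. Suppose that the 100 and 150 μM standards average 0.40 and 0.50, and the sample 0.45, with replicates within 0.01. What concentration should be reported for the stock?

A ratio of 0.45 lies halfway between the bracketing standards, so local interpolation gives 125 µM. The standards are expressed as final concentrations, and the sample contributes 200 µL of a 900 µL mixture, making the stock 4.5 times more concentrated.

This assay format assumes that the target acts by drawing aptamer away from the gold. Dexamethasone is present in several-thousandfold excess over the aptamer and might also destabilise the particles directly. However, that would bias the result only if it happened differently in sample and standards. Both contain the same compound in the same solvent, without excipients, so any direct effect is already included in the calibration. It would matter for a claim of selectivity, but does not alter this measurement.

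The format also suits freely soluble targets, whereas dexamethasone dissolves in water only to roughly 0.2 mM. The bracketing standards must be 450 and 675 µM before addition, and the highest about 1.6 mM, so they require a cosolvent. Dexamethasone stocks are ordinarily prepared with one, and the matched solvent accounts for its effect on the particles. With tight replicates and a response that rises between the standards, nothing here suggests precipitation.

The stock should be reported as approximately 0.56 mM, or 0.22 mg/mL, from 125 µM multiplied by 4.5, assuming no earlier dilution. A ratio difference of 0.01 corresponds to 5 µM in the assay, or about 0.02 mM in the stock, which describes repeatability rather than total uncertainty.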